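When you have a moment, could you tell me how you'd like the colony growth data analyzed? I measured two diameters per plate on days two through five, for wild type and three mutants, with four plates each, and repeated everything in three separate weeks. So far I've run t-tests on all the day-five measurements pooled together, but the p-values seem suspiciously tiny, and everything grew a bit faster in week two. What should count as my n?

Your n is three, the independent weeks. Diameters and plates are subsamples, and treating them as independent is what makes the p-values so small. I'd analyze it this way:

1. Average the two diameters for each plate on each day.
2. Plot diameter against day and fit a slope per plate, in mm/day. This uses all your data and separates growth rate from initial lag. Check that the lines are roughly straight, and omit readings where colonies reached the edge.
3. Average the four slopes for each strain within each week, leaving twelve values.
4. Run an ANOVA with strain and week as factors, without an interaction. Treating week as a block accounts for the faster second week. If that speedup was proportional, use log rates.
5. Compare each mutant with wild type using Dunnett's test, and report the differences with 95% confidence intervals.

In Prism, this is a repeated-measures one-way ANOVA with each week as a row and sphericity assumed. For the figure, show three points per strain, colored by week. If a small difference remains uncertain, additional weeks will help more than additional plates.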